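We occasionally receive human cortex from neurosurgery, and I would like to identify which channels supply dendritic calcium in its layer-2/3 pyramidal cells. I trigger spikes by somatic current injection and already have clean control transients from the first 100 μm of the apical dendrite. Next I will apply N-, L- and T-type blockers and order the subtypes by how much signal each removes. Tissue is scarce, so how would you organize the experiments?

The standard calculation, 1 − drug/control, credits the whole change to the blocked channel, even when the drug alters the spike driving all the others. Mouse layer-5 proximal apical dendrites illustrate both errors. ML218 plus NNC 55-0396 blunts their spike, probably inflating the T-type estimate, while N-type block weakens BK-mediated repolarization and boosts calcium.

Human evidence is thin, and N-type block may lower calcium in your cells. Results also differ among groups, so establish the direction yourself.

Reserve tissue for dendritic voltage imaging, even if you must test fewer drugs. Match the calcium site and drug application, record JPW1114 fluorescence at 20 kHz, and aim for 8–10 cells. Examine spike height first, then test peak-aligned differences against prestimulus noise at 0–0.5, 0.5–1 and 1–2.5 ms.

Follow early widening or increased calcium with a new sequence: give 1 μM iberiotoxin to inhibit BK, then add the blocker. The quantity 1 − (combined signal)/(iberiotoxin signal) describes entry during that broader spike. Follow a diminished spike with a chemically distinct blocker, leaving the share open.

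Order only those subtypes whose block is selective and preserves the local waveform.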